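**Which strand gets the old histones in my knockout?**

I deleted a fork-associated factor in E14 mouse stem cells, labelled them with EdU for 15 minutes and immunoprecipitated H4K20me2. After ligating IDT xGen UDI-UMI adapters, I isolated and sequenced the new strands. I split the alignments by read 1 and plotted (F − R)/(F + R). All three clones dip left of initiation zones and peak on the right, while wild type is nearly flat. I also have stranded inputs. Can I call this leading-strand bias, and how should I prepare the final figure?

**Best answer**

Multiply your score by −1, so that you plot (R − F)/(R + F), and run a control of known bias before writing the legend. Your knockout most likely has a lagging-strand bias.

Your reading would hold if read 1 matched the captured strand, as a sketch of an ordinary Y-adapter suggests. The xGen UDI-UMI adapters are reported to give its complement, however. Nascent forward fragments end up in your R file, which leaves the curve the right size but upside down.

For the figure, make sure that nothing upstream has already relabelled the strands, because you want just one reversal. Then do the following.

1. Bin each strand at 1 kb, convert to counts per million and smooth across 30 bins in each direction.
2. Subtract the corresponding input strand, replacing negative results with zero.
3. Drop bins in which neither strand reaches 0.3 counts per million.
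4. Compute (R − F)/(R + F) and average it around initiation zones from Okazaki fragment sequencing.

On that plot, a left dip with a right peak means leading, and the reverse means lagging.

For the control, take H4K20me2 from MCM2-2A cells through the same adapters and scripts. It should lean strongly towards leading. POLE4 knockout cells also work, with a more moderate lean towards lagging. If your control comes out backwards, so does your sign. Trust it over my advice, since the adapter claim traces to a methods note citing the manufacturer, and that note offers no mechanism or side-by-side test.

Your three matching clones and flat wild type would look equally good under either sign. Overlaying fork directionality will not settle it either, because your knockout's true preference is the unknown.

Finally, describe the result as relative occupancy. To say how much parental histone remains on nascent chromatin, you would need ChOR-seq with spike-in normalisation.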